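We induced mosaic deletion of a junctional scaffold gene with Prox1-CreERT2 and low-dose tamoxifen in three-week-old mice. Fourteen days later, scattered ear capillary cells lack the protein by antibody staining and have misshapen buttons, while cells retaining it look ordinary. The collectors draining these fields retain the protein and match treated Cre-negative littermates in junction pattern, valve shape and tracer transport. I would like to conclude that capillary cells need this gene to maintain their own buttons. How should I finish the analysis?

Your reading is appropriate, and you can proceed with a standard mosaic comparison. Capillary defects become hard to assign when the collectors receiving their lymph are severely disrupted, because buttons can then become disorganized even in cells that keep the gene. Your collectors retain the protein, look normal and transport tracer, so that source of damage is absent.

1. Select capillaries by their blind ends and network position, supported by LYVE1 staining. Sample the same ear region in every animal, and choose fields without looking at junction quality.

2. Classify cells as deleted or intact from the scaffold staining, with the VE-cadherin channel hidden. Fix the intensity threshold before scoring.

3. Sort cell borders into those between two deleted cells, those between two intact cells, and mixed borders. Keep the mixed group separate, because both neighbors contribute to a junction.

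4. Hide the scaffold channel and measure button length, spacing and orientation relative to the cell border. Set normal ranges from capillaries in the treated littermates. Gaps between buttons are normal, so do not count discontinuity itself as damage.

5. Average each measure by border class within each mouse. Subtract the intact value from the deleted value, and report the mean difference and its confidence interval across mice. Do the same for mixed borders.

6. Plot the littermate values alongside these results, and include the collector images and tracer data in your description of the model.

If the measurements confirm that abnormal buttons follow protein loss, conclude that the gene is required cell-autonomously for normal buttons in juvenile ear capillaries. Intact cells in the same vessels are a suitable internal comparison here, and you do not need an additional cross to delete the gene in collectors.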